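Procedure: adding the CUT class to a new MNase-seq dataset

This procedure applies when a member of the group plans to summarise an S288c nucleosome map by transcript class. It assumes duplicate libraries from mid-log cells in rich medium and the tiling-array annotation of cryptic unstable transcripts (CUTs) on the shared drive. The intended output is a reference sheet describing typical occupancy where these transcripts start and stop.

1. Do not make the sheet from the pooled annotation. Around 20% of its entries are not recovered by rrp6Δ RNA-seq, and they account for the bulk of its modest 3′ dip. A pooled curve presents their feature as typical of all CUTs.
2. Fetch the S288c wild-type and rrp6Δ strand-specific replicates in GSE74028. Accumulation without Rrp6 defines the class, so that is the property to retest.
3. Normalise to coverage per ten million mapped reads and average replicates, which makes the strains comparable. At each base, calculate (rrp6Δ + 1)/(wild type + 1).
4. Run a hidden Markov model to turn noisy ratios into intervals. A suitable layout is one background state followed by nine identical CUT states, set for approximately twofold enrichment and above.
5. Remove calls attributable to snRNAs, snoRNAs, rRNAs or differing genotypes, together with overlapping entries, because these signals are not evidence of a CUT.
6. Merge calls within 450 bp on one strand to reunite fragments. Afterwards, reject any under 100 nucleotides or with mean mutant coverage in the lowest third of nonzero values, as these are poorly supported.
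7. Label entries confirmed where a call overlaps by 25% or more of either interval. Keep the others on file, since calling misses some transcripts.
8. Plot the two groups separately across 500 bp at each end. This matters most, as it reveals which entries carry each feature. Expect confirmed CUTs to show 5′ depletion and no distinct 3′ trough.
9. Tabulate coverage and fold change to separate low expression from failure to accumulate. Collectively, unconfirmed entries have similar wild-type levels and little stabilisation.
10. Repeat the plots with independently mapped 3′ ends and with entries near gene ends omitted, to check sensitivity to coordinates and neighbours.
11. Put the confirmed profile on the sheet, recording a flat end as “no well-defined 3′ depletion”. List unconfirmed entries beneath it and flag their dip as doubtful.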